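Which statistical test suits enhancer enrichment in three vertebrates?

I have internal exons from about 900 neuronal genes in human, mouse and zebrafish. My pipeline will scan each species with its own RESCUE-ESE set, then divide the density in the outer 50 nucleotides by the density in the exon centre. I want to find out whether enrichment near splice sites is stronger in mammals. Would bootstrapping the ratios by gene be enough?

Best answer: The detail that stands out is the zebrafish set. Apart from the tenth or so shared with human, it is C-rich and A-poor, and it favours amino acids that are scarce near fish exon edges. Yet those edges have much the same amino acid trends as mammalian ones. You would probably get a spurious mammalian advantage, which neither your ratio nor a bootstrap removes.

First compare the base composition of shared and species-specific motifs with coding sequence and verified enhancers. Then halve the exons and fit each amino acid's frequency against distance over codons 2 to 34, splitting the sixfold amino acids into their two codon blocks. Rank-correlate these slopes with each group's codon overrepresentation in the hexamers, standardised against random sets drawn at genomic codon frequencies. You want a negative correlation.

Where slopes agree between species but a list fails, run all three species with the human set and again with the shared set. Neither is established in fish, so confirm their correlations first. Report the doubtful motifs separately, and bootstrap the ratios from the sets that pass.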